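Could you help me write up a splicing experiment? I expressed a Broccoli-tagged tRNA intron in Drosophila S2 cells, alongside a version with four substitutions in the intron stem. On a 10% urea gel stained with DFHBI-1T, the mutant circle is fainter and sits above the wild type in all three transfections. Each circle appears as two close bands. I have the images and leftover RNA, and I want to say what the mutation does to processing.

For now, write only that the mutant migrates more slowly and the cause is undetermined. Leave out even "consistent with altered cleavage." Small circles can stay partly folded in urea, so substitutions can slow them without adding length, and two bands can share one junction.

Sequencing decides the matter. Predict both circles assuming the usual cuts, reverse transcribe your leftover RNA, and amplify with divergent primers. Align each junction to its own precursor, looking for gained exon bases or lost intron bases. Read several clones or each excised band, since bulk reads can hide a minor product.

If the junctions match, report that no splice-site change was detected. Conformation and base modification are then the leading explanations, though neither is proven.

Treat the faintness separately. Calculate circle / (circle + precursor) in each lane across your transfections, and compare both signals with a loading control, because precursor decay inflates that fraction. Finally, stain in vitro transcribed precursors with DFHBI-1T and then a total RNA stain. A lower dye-to-total ratio in the mutant suggests aptamer misfolding, which would confound your estimate.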